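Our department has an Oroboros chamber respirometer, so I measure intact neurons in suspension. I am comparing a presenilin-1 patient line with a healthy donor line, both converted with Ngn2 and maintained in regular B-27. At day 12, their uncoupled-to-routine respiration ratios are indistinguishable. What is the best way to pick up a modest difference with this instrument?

The usual first move is to load more cells and refine the uncoupler titration. That improves precision, but cannot recover a difference that never developed in the dish. Regular B-27 contains antioxidants that may prevent the mutant from losing reserve, whichever instrument reads it.

Make your primary cultures with B-27 minus antioxidants, starting on day 5 for patient and donor alike and refeeding at three-day intervals. Harvest on days 12 and 20. The second harvest matters most for you, because a day-12 deficit is more likely when miR-9/9* and miR-124 accompany Ngn2, and Ngn2 alone can take until day 20.

In the chamber, record routine respiration, titrate FCCP to its peak, and finish with rotenone and antimycin A. Compare (peak − residual)/(routine − residual). Check viability after lifting, as detachment damages neurons, and confirm that both lines are similarly mature.

Reports on this approach conflict, and its support comes from attached cultures. Pilot it beside regular-B-27 dishes, and interpret a lower ratio as sensitivity to reduced antioxidant protection.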